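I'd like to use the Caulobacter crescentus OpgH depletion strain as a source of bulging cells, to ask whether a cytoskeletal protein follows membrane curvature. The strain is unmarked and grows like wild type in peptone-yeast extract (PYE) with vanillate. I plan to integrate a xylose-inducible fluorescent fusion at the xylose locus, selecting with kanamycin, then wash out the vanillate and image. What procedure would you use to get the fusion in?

People often worry that the reporter and the depleted gene will share a switch, but yours answer to different inducers. What matters more is that an established strain with an altered protective system is about to become a construction intermediate again. Cells can cope with such an alteration through many routine passages and yet fail when transformation and selection are added.

OpgH makes the periplasmic glucans that protect the envelope when outside solutes are scarce, as they are in PYE. If you carry on in that medium, you may get no usable transformants, and discard a good fusion in the belief that it is toxic.

Build this derivative, like the depletion strain itself, in M2G minimal medium with inducer. Construction can fail in PYE despite the healthy growth that you describe. Low osmolarity is probably why, though M2G also changes nutrition and growth rate.

For plates, autoclave agar in water (1.5% final), cool it, and add M2 salts, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. Use M2G for the starting culture, recovery, kanamycin selection and restreaking, since nobody knows which step is sensitive. Include 0.5 mM vanillate throughout, because depletion is lethal in M2G too. Incubate plates at 30°C for three to five days. Once the derivative is verified, you can grow it in PYE with vanillate, returning to M2G whenever you add another construct.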